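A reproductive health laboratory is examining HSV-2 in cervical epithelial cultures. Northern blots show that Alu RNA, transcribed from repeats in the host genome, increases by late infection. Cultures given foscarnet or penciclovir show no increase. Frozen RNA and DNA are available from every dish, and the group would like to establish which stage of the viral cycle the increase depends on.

Test an existing nonreplicating mutant that still transcribes heavily, and compare viral RNA across conditions, before assigning a stage. The design follows from how the samples get their RNA.

Viral RNA reflects the number of templates multiplied by the output of each. Both drugs prevent templates from multiplying, so they remove replication and much of the RNA together. Either loss could explain the flat Alu signal.

To break that link, output per template must rise while template number stays fixed. ICP4-deficient HSV-1 behaves this way by overproducing immediate-early transcripts. An HSV-2 counterpart is thus the natural candidate, although its output needs checking in these cells. Run it with its parent, mock, and both drugs. Where available, include a polymerase null, single regulator mutants, and a virus without immediate-early expression to test entry. Measure genomes, viral gene classes, and Alu RNA in each.

Next, the comparison needs a fixed yardstick. The viral share of a library depends on surviving host RNA, which varies with shutoff. A constant spike-in avoids this. Add it to equal masses of total RNA before ribosomal depletion, and verify that rRNA is stable. Sequencing depth scales viral and spike-in reads alike, so it cancels:

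Viral abundance = 1,000,000 × viral reads / spike-in reads.

Now tabulate the outcomes. Necessity falls to one counterexample, so Alu induction without amplification, confirmed by genome qPCR and primer extension for Alu, shows that replication is dispensable. Uniform failure remains ambiguous unless a nonreplicating condition matches the viral RNA of an inducing one.

Finally, abundant RNA might simply supply one crucial transcript. Identify transcripts higher in all inducing infections than under polymerase block, and test available deletions against their parents, since stop-codon mutants keep the RNA. If none matters and induction tracks abundance, amount is a reasonable but unproven explanation. Redundancy and mutant-specific effects remain possible.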